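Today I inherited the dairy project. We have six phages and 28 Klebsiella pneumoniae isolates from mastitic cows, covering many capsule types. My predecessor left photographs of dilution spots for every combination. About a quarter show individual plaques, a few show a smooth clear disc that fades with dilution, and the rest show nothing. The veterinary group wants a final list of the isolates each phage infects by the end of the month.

I can accept the pairs with plaques, but the others are unresolved. Clear discs can arise with or without replication, and in Acinetobacter baumannii even a blank lawn can belong to a strain that supports the phage in broth. Klebsiella also has variable capsules, so I should check, although the capsule explanation is unproven and I cannot assume the effect carries over. Respotting would only repeat any bias from the agar.

My first need is a dependable way to count each phage. I will search the photographs for an isolate giving crisp plaques and use it as that phage's indicator. If there is none, I will try capsule-deficient mutants, because a negative count is worthless without an indicator.

For each unresolved pair, I will set up three tubes containing 6 ml LB, 60 µl overnight culture and phage at 10^4 PFU/ml. They will shake at 37°C for three days, with a 1:100 transfer into fresh broth after days one and two. Before each transfer and at the finish, I will filter a sample and titre it on the indicator.

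I need three controls alongside them. A known host shows that the phage can amplify, cell-free broth with phage measures carryover, and each isolate without phage reveals anything it releases that affects the indicator.

Dilution alone leaves 10^4/100^2, or 1 PFU/ml, far below the 200 PFU/ml I can see in a 5 µl spot. Counts that stay detectable and well above carryover, with clean controls, earn "replicates in liquid". If the phage is lost here but flourishes on its known host, I will write "no infection detected". A late rise or a lone positive tube could be a mutant, so I will rerun those from the original stock.

The vets will get separate lawn and broth columns, which will also show our own miss rate. Suppression needs its own growth curves, and an unchanged curve will not overturn a positive titre.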